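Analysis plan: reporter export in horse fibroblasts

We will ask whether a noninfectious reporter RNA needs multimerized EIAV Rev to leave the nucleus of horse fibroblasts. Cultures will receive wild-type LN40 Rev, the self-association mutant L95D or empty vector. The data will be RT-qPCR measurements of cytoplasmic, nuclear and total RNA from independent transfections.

Attributing low export straight to multimerization could invent a dependence: in human cells, L95D also mislocalizes and fails even on short mat RNA, which tolerates poor multimerization. For horse cells, we will first immunostain mutant and wild type together.

If L95D is less nuclear, we will substitute E109K, or add a C-terminal SV40 nuclear localization signal to both proteins, and restain. Otherwise, we will keep it and confirm that it supports mat. Because deficits vary between transcripts, we will measure our reporter directly and conclude dependence if its export deficit clearly exceeds mat's.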